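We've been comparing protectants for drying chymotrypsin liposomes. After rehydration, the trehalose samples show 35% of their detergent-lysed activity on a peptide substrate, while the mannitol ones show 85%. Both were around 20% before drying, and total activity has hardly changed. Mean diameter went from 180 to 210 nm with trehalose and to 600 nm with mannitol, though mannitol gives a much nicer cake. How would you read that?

Trehalose is protecting most of your liposomes, while mannitol is letting them fuse and leak. The hidden share of activity fell from 80% to 65% with trehalose and to 15% with mannitol, so you kept about 81% and 19% of the original latency. Unchanged total activity means that the enzyme itself survived in both.

Mannitol crystallises during freeze-drying, which makes a handsome cake but leaves the membranes unprotected. Trehalose stays glassy and keeps the vesicles apart. I'd go forward with trehalose and work through these in order:

1. Put trehalose on both sides of the membrane by including it at hydration. Aim for about 4 to 5 g per gram of lipid, with matched osmolarity inside and out and little salt.

2. Keep the product below about minus 32 °C during primary drying, then finish at 20 to 25 °C, aiming for 1 to 2% moisture. Slight shrinkage is harmless, but a slumped or sticky cake suggests that it ran too warm.

3. Rehydrate with water to the original volume, swirl gently and wait 15 to 30 minutes. Use an isosmotic assay buffer so that dilution doesn't cause more leakage.

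The extra accessible activity could be escaped enzyme or peptide getting into leakier vesicles. To distinguish them, run a sample down a small Sepharose CL-4B column and assay the fractions with and without detergent. Escaped enzyme elutes late, whereas permeable vesicles or surface-bound enzyme give activity in the liposome peak without detergent. Run undried material too, since removing free enzyme beforehand may lower your starting 20%.

If trehalose stalls at 35% and you need better, compare sucrose at the same ratio, or try about 30 mol% cholesterol if your membrane is fluid and has none. Include a frozen and thawed sample in that run, as it will tell you whether to work on the freezing or the drying.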